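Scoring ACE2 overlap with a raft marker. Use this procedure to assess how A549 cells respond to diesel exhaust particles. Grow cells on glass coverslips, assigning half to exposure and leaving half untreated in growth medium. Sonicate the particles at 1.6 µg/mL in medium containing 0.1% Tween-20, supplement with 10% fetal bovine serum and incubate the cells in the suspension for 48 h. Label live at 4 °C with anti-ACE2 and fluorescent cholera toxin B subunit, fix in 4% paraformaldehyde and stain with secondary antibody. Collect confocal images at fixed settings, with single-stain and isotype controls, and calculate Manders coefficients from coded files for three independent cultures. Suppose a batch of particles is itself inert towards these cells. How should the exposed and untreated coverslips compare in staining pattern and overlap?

Cholera toxin B binds the ganglioside GM1 in the outer leaflet of the plasma membrane, so its overlap with ACE2 is meaningful only while that membrane is intact. Tween-20 is a detergent that inserts into membranes and, in sufficient amounts, extracts lipids and makes cells leaky. Here the particles are sonicated at their working concentration, and adding serum barely dilutes the mixture. The exposed cells therefore spend 48 h in about 0.09% Tween-20, roughly ten times its critical micelle concentration in water, while the untreated cells receive none. Serum will bind some detergent, but is unlikely to protect cells at this dose for two days.

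The coverslips should therefore differ even if the particles are inert. Expect untreated cells to remain spread, with normal surface labelling. Many exposed cells will probably round up, become permeable or detach, and those remaining may show patchy toxin staining and antibody inside the cell. The Manders coefficients could move either way, if enough cells remain to score. Coded files, staining controls and replication cannot separate this damage from a particle effect.

Disperse the particles as a concentrated stock instead, and dilute it so that the final Tween-20 is around 0.0001%, or omit the detergent. Give control cells identically sonicated vehicle and confirm membrane integrity with a dye exclusion test. Under those conditions, inert particles should give the same pattern and overlap as the control.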